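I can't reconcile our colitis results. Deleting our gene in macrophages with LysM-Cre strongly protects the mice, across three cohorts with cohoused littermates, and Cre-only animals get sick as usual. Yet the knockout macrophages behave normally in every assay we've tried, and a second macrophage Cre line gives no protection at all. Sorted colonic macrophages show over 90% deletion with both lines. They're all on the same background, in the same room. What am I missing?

You're probably missing neutrophils. LysM-Cre deletes efficiently in them too, which would explain protection despite normal macrophages and a negative second line. I'd proceed in this order:

1. Measure deletion in neutrophils and Ly6C-high monocytes sorted from inflamed colons of both lines. Look for a population that only LysM-Cre hits.
2. Compare neutrophil recruitment early, before disease scores diverge, and test chemotaxis and oxidative burst in marrow neutrophils.
3. Cross to Mrp8-Cre (S100A8-Cre), with Cre-only controls, to see whether neutrophil deletion protects. Ly6G-Cre is more specific but can delete less completely. Anti-Ly6G depletion is faster, but can itself alter colitis.

If neutrophils don't explain it, consider monocytes, which your second line may target only as they mature. Failing that, reciprocal marrow chimeras will reveal whether protection comes from outside the blood lineages.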